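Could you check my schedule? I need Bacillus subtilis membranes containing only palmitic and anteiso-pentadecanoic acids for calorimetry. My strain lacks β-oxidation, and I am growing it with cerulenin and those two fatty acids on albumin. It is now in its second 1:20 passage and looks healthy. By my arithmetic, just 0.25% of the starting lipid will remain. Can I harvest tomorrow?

Budget for five to eight passages, and let measurement decide the harvest. Your arithmetic assumes that synthesis stopped instantly and completely, which healthy growth cannot show. At every passage, analyze fatty acid methyl esters by GC/MS, following chains you never fed, such as iso-branched species. Harvest once they fall below your tolerance. Alongside each passage, inoculate a cerulenin culture without fatty acids. Growth there means the inhibitor has failed, although no growth still allows slight synthesis. The passage range includes adaptation and rests on limited evidence, so trust your own chromatograms.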